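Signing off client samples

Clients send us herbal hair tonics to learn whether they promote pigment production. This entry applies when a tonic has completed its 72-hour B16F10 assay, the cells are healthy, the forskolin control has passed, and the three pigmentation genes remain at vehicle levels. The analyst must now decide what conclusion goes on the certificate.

Most analysts would certify "inactive", but these cultures lack the keratinocyte signals a tonic might amplify, and forskolin works without them.

1. Find the highest αMSH concentration that does nothing alone, trying around 0.2 nM, to provide a signal with room for enhancement.
2. Repeat the assay with and without that addition, comparing each arm with its own tonic-free control to isolate the tonic's contribution.
3. Certify "potentiator" if only the combination induces the genes. Pending the repeat, enter "no induction alone, potentiation untested", since its outcome cannot be predicted.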